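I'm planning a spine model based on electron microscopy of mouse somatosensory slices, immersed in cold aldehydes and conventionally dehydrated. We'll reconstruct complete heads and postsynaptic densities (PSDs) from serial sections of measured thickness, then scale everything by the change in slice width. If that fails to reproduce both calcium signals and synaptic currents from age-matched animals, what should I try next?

Most people would blame off-centre cuts through the heads, but complete reconstructions dispose of that.

I'd question the use of one multiplier for parts made of different stuff. Chemical processing can distort each component of a specimen differently, and the overall change need not describe any of them. X-ray work on muscle shows the pattern: after embedding in one resin, the filament lattice still gives a signal, at reduced spacing, while the signal from tough collagen can disappear, and nobody knows why.

So which part suffers has to be measured. In slices like yours, heads can end up nearly a fifth narrower than after high-pressure freezing while PSDs are unchanged, plausibly because a protein scaffold resists shrinkage. Without correction, calcium concentration changes would be about 1.8 times too large. Enlarge everything enough to restore the heads, and conductances based on PSD area become about 50% too large. No single factor would satisfy both.

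Try separate corrections on the raw measurements: ×1.22 for head diameter, ×1.81 for head volume and ×1 for PSDs. Not every lab finds this shrinkage, so reserve tissue from each mouse for high-pressure freezing within minutes of dissection, followed by freeze-substitution. Compare about 300 profiles per preparation, and replace those provisional factors with your own.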